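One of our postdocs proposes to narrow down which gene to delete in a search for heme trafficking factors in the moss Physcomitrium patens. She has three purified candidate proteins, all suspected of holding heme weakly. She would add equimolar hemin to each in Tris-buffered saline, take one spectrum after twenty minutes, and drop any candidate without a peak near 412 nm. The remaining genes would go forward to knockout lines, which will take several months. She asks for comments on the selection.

The weak point is dropping a gene on one early spectrum. HtpA, a heme-binding protein of Shewanella oneidensis, would fail this selection: without reductant, its peak needs upward of four hours to appear. Adding 5 mM dithiothreitol (DTT) gives it a larger peak in less time. We cannot assume that the moss proteins act alike, but if one does, she could spend months deleting the wrong genes.

Any candidate with a clear, stable early peak against controls can go forward. For each of the others, she should set up 10 µM protein and 10 µM fresh hemin, once with 5 mM fresh DTT and once without. Both conditions need hemin-only and protein-only tubes, aged alongside at 20 °C in darkness. She should scan 300–600 nm initially, at 30 minutes, and hourly through six hours, subtracting both controls after buffer correction.

A late or DTT-dependent peak keeps a gene on the list, provided it levels off and a nonbinding protein treated identically lacks it. Candidates that stay flat need a folding check and then a trial with oxygen-free sodium dithionite. I recommend ordering the knockouts once those results are in.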